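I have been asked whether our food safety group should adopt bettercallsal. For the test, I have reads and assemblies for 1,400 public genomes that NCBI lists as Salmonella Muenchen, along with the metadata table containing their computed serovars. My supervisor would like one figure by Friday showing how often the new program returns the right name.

Those serovars arose when someone else's pipeline ran SeqSero2, with its own version, settings and inputs. My run could disagree for a few percent, mostly toward one relative, and that could explain most of bettercallsal's apparent mistakes. The evidence for that rate is narrow, so I need to measure mine.

I'll run SeqSero2 myself on everything, plus bettercallsal on reads and SISTR on assemblies, keeping SISTR's antigen, cgMLST and overall calls apart. For every pair of sources, I'll divide matches by isolates compared, then sort conflicts by alternative serovar and antigen. Incomplete formulas get their own count. Multiple bettercallsal serovars with SISTR warnings suggest mixtures, which I'll set aside.

Could SISTR's cgMLST label arbitrate? No, because it names the nearest reference and could call an antigenically different relative Muenchen. I need trees of the disputed locus (fliC, fljB or rfb), including undisputed isolates and references for each alternative. I'll also cluster allele profiles and, separately, gene content. If local calls, tree and clusters all contradict NCBI, I'll relabel. Groups renamed on similarity alone stay unresolved.

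Friday's figure will be concordance, with and without those groups, since bettercallsal's reference labels also come from NCBI.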